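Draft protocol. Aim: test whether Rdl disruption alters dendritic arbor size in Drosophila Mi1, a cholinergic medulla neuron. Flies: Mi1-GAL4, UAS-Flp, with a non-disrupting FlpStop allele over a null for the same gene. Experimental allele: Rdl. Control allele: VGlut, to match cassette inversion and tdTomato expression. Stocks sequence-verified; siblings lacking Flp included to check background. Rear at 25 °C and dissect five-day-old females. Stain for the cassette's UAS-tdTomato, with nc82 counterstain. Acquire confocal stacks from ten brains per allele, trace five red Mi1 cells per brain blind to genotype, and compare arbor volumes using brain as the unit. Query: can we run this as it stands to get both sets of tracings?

Could the control damage Mi1? I doubt it. Mi1 is cholinergic and should have little need for VGlut. Could the stocks be wrong or the cassettes leaky? Sequencing and the siblings lacking Flp cover much of that. Blinding and using the brain as the unit are sound too.

Can single cells be traced? Flp may label most Mi1 cells, so neighbours could touch. But their arbors are columnar, and only five are needed per brain. That seems manageable.

What must happen for a cell to turn red? The cassette must invert, and GAL4 must then drive tdTomato from inside the targeted gene. So the two groups carry the reporter in different chromatin. Does that matter here? Rdl is widely expressed in neurons, and I expect its locus to be accessible in Mi1. VGlut belongs to a transmitter programme that Mi1 keeps off. The very thing that makes it a harmless control may also repress the cassette. Flp could have poor access, or the reporter could stay silent after inversion.

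Would the existing checks catch this? No. Siblings lacking Flp should be dark anyway, and a correct sequence does not guarantee expression. Would staining rescue it? It could lift a weak signal, but not an absent one. Faint cells would also lose fine branches in tracing, making control arbors look smaller.

I therefore would not run this as it stands. I expect the Rdl tracings to work, but I see a substantial risk of few or no traceable VGlut cells. That is an inference about the locus, not a certainty. I would use the same Rdl FlpStop allele over a wild-type chromosome as the control, with the same driver and Flp. This matches the reporter site and leaves one working Rdl copy. I would then stain a few brains of each genotype to confirm comparable labelling before collecting the full set.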